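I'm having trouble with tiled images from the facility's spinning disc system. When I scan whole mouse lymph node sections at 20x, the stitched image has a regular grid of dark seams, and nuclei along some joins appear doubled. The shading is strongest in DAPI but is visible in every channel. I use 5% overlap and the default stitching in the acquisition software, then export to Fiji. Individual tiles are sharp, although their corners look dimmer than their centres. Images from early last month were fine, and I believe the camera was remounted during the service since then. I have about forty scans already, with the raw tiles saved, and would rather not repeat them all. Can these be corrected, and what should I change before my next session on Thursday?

Yes, they should be recoverable. The seams are uneven illumination, and the doubling suggests the remounted camera is slightly rotated relative to the stage.

1. In Fiji, run BaSiC on the raw tiles, separately for each channel, pooling scans with matching settings.
2. Restitch using Grid/Collection Stitching with computed overlap and linear blending, applying the same positions to all channels.
3. If doubling persists, measure the angle from a feature's sideways shift between neighbouring tiles, rotate the tiles and restitch. Test one scan before batching, and rescan only those with gaps.
4. Before Thursday, ask the facility to check camera rotation, pixel calibration and illumination centring.
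5. Use 10 to 15% overlap, and collect dark frames and flat fields from a uniform fluorescent slide. These may also correct your existing scans if taken before realignment.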